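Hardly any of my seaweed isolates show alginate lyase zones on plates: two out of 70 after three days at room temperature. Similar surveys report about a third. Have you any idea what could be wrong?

My first suspicion is the plate assay, particularly if you are looking for zones without developing them. Flood with 10% cetylpyridinium chloride for 10 to 30 minutes and look for clear halos against white, or use Gram's iodine for a few minutes. Keep a master plate, since both kill cells, and confirm iodine positives because agarase also gives halos.

Next come time and medium. Three days is short for many marine isolates, so spot heavily and develop replicates at seven and fourteen days. Glucose or rich nutrients can suppress production, and low salt can limit both growth and activity. Try 0.5 to 1% sodium alginate in seawater-strength salts with about 0.05% yeast extract and no sugar. Dissolve the alginate separately, since calcium makes it gel.

To separate these, put your two positives and a dozen negatives on both the current and lean media, with a spot of commercial alginate lyase. No enzyme halo points to the plates or detection, while extra positives later or on lean medium identify the culture conditions.

If little changes, test growth in liquid with alginate as the sole carbon source, because cell-bound lyases may give little halo. Your rate could also be real: surveys using decaying brown algae or alginate enrichment should find far more degraders than those using red or green seaweeds.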